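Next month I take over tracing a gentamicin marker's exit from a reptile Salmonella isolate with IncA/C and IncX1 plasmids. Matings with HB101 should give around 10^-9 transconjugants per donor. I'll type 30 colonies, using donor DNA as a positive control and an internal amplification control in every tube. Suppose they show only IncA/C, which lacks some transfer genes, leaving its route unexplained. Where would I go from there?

A failed IncX1 reaction is the obvious worry, but the two controls would expose that.

The deeper limitation is that all my evidence about a one-in-a-billion event would come from one receiving strain. With events so scarce, several products may be possible, and the recipient can decide which are recovered. Results elsewhere are mixed and there's no explanation yet, so I need a comparison of my own.

HB101 might be showing me only products whose helper stayed behind or was lost. I could sequence hundreds and wrongly rule out IncX1, when another strain would have revealed a fusion.

I'd therefore broaden the recipients, mating four independent cultures with counterselectable HB101, DH5α and a non-K-12 strain in parallel. I'd type 20–30 colonies from each, keep the results separate, and compare plasmid structures with the donor's. Each distinct product would then be transformed into one plasmid-free host and mated again, into a common recipient and its original one. A sharp increase would implicate a rare rearrangement in round one. No transfer would suggest a helper, which I'd test using the original IncA/C alone, with IncX1, and with transfer-defective IncX1, recording detection limits.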